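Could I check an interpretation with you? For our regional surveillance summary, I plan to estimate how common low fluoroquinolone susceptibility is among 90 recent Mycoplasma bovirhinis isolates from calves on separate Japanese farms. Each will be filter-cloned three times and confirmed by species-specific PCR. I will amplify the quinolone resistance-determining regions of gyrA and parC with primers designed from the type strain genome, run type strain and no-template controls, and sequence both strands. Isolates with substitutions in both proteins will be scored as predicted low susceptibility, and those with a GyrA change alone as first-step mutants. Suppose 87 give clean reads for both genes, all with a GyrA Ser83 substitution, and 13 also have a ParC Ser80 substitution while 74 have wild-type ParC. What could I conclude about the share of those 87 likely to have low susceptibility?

Thirteen of 87 is about 15%, but that could be a serious undercount, for a reason found experimentally in this species that your results would not reveal. Japanese field isolates of M. bovirhinis often carry a divergent parC homolog, called parC′, usually alongside the ordinary gene. Type strain primers miss it, and the Ser80 substitution is often present only in that copy. Such an isolate gives a clean, wild-type parC read on both strands, however carefully it was cloned and however well the controls behave.

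You therefore cannot yet call the 74 first-step mutants. The share with low susceptibility could be twice your figure or more, although the link with parC′ rests on limited association, without functional proof.

Design a separate parC′ primer pair from field isolate genomes and sequence that region in all 90, including the three failures, which might carry only the homolog. Score an isolate as predicted low susceptibility when its GyrA Ser83 change accompanies a Ser80 change in either copy. Check the calls against enrofloxacin MICs in a subset that includes isolates altered only in ParC′ and isolates predicted susceptible. Until then, describe 15% as a likely minimum.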